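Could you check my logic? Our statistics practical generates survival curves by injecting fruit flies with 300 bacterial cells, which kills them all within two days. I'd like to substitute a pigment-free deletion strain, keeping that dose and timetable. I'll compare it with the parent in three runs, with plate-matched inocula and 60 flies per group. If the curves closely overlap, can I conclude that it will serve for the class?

Yes, and unequal dosing, the usual objection, is covered by your plate counts.

Universal death does make me pause, because a response at its ceiling can hide a considerable loss underneath. A badly impaired bacterial signalling enzyme, for example, can still control its reporter gene normally. In flies, even a few dozen cells can make a weakened mutant match its parent, probably by overwhelming the host regardless. Calling a gene dispensable therefore requires testing just below the fully lethal dose.

That masking misleads only when the claim goes beyond the tested dose, however. You need timely deaths at 300 cells, which is exactly what you're measuring. Run the comparison as planned, and switch strains if the curves agree.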